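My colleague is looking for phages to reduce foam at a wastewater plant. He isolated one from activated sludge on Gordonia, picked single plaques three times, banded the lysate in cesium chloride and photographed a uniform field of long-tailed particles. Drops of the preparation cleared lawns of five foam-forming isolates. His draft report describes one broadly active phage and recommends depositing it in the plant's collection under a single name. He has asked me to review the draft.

The bench work is careful, but the claim of one phage needs sequence data. Two phages with different genomes and the same appearance can travel together through three picks and a gradient, and even a fresh plaque can contain both. Picking relies on their separating independently, while banding and microscopy reveal only density and form. If this preparation is mixed, different members might clear different isolates, and a later batch could lose part of its activity.

For now, the report should read, "The stock showed one morphotype and cleared five isolates. It may contain more than one phage."

The essential addition is deep sequencing of nuclease-treated particles from the very preparation he spotted. He should assemble all clean reads de novo and go through every viral contig, however convincing the top one looks. Each separate circular assembly with its own terminase, portal and capsid genes counts as a phage. Comparing coverage and examining unmapped reads will help reveal a minor one. If one genome explains essentially all viral reads, he can use a single name, note the detection limit and skip the mixture work.

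Should several emerge, he needs a specific primer pair for each, for instance in the large terminase gene, to test lysates from several new single plaques. Any lysate with one marker should be propagated and resequenced. If the markers keep appearing together, the deposit should be described as co-occurring phages. He should also look for integrase, repressor and excisionase genes and test uninfected Gordonia with the same primers for a resident prophage.

Either way, all five clearings need confirmation by dilution plating or a rise in titer. A mixture also calls for genome-specific quantitative PCR, to show which member increases over the inoculum on each isolate.

His stock may well prove pure. Little is known about how often or why purification fails this way, exaggerated host range is an inferred consequence, and the supporting checks are precautionary. The assembly will show which description he can use.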